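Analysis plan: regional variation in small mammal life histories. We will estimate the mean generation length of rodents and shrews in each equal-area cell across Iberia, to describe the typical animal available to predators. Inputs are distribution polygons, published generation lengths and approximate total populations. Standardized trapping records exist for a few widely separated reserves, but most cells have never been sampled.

The primary estimate will be Σlog(generation length)/S over the S species present. Weighting by population divided by range area will be secondary, because rangewide densities can badly misidentify local dominants. Omitting abundance, by contrast, adds little bias unless it covaries with the trait.

Support for this choice comes mainly from winter birds, so we will test that covariance within reserves. We will also regress both maps, built from identical species, on capture-weighted reserve means. Population weighting will replace the primary estimate only if R² and slope show better agreement.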